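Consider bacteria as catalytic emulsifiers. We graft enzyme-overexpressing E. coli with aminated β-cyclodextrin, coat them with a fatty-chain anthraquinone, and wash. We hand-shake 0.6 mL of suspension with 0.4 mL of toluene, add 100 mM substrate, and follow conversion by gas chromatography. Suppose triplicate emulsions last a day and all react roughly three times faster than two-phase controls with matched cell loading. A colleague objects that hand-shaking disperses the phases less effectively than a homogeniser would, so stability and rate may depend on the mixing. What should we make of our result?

I'll start by following the substrate. It sits mostly in toluene, crosses the interface into a cell, and returns as product if that is similarly hydrophobic. Mixing sets the droplet size and hence the area available, so the colleague's mechanism is real. To undermine the result, though, hand-shaking would have to create a false advantage. Poor dispersion gives larger droplets with less area, which would tend to shrink the advantage. Variation between shakes also seems too small, since all three emulsions lasted a day and showed a similar gain. A homogeniser might make finer droplets, but the available cells limit how much surface can stay covered, and strong shear could damage them.

Next I ask whether substrate could disappear without reacting, by lodging in cyclodextrin, the fatty coat or the emulsion layer left behind at sampling. At 100 mM, there are roughly 40 to 100 micromoles, depending on which volume that refers to. A washed surface coat should hold only a tiny fraction of that, and trapped droplets should have much the same composition as the sampled toluene. Binding would also give an early offset, so it is a poor explanation for a threefold steeper time course.

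I would accept the result as it stands: the coated bacteria form emulsions that last a day and react roughly three times faster than the matched two-phase controls. The exact lifetime and rate might change with another mixer, but that is a matter for optimisation. Achieving this with hand-shaking alone is a practical advantage.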